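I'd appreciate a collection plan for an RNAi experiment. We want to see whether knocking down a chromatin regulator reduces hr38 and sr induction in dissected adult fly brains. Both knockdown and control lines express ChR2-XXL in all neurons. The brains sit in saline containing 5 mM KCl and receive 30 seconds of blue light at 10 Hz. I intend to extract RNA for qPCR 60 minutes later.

Keep your 60-minute harvest. Fly brains need a longer incubation, about 90 minutes, when high KCl is the stimulus, because gene induction then lags. Your 5 mM KCl is an ordinary saline ingredient, and light is driving the firing. Dissection alone is no reason to wait longer.

Split each genotype into illuminated and unilluminated pools, with at least three independent pools in each group. Work under dim red light, since ChR2-XXL is very sensitive. Stagger the light pulses so that every tube can be lysed exactly an hour after its own stimulus, and give its dark partner the same time in saline. Add freshly dissected samples to reveal any changes caused by incubation.

Use hr38 as the lead marker and sr as support. Subtract the reference gene's Ct from each marker's Ct, then subtract the dark value from the illuminated value to obtain ΔΔCt. With efficient primers, induction is 2^(−ΔΔCt). Once the control line shows a clear response, compare ΔΔCt between genotypes to estimate the knockdown's effect.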